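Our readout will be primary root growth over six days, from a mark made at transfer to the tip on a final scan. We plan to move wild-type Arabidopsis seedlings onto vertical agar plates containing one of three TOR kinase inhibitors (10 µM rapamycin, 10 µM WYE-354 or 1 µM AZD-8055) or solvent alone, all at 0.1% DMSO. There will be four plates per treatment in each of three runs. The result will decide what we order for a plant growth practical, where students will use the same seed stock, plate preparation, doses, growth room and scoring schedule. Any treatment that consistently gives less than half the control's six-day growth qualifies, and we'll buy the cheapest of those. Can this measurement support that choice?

The decision requires knowing which treatments, at the stated doses, reliably reduce six-day root growth to less than half the control value under classroom conditions.

The first possible difficulty is rapamycin. It inhibits TOR through FKBP12, and the Arabidopsis protein supports this poorly, so wild-type seedlings on ordinary plates often respond weakly. Rapamycin may therefore fail even at 10 µM. That would mislead in a test of whether TOR controls root growth, but here it would correctly predict that the students would also see little effect.

Similar reasoning covers the unequal doses, uptake and loss of compound during six days in illuminated agar. These prevent a ranking of intrinsic potency, but the practical uses the same seeds, plate preparation, doses, room and schedule, so their effects belong in the result. Off-target inhibition could also contribute to a short root, but the purchasing rule asks only for reduced growth and makes no claim about specificity.

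Next comes the measurement itself. Marking the tip at transfer excludes growth made before treatment. A final scan cannot distinguish immediate slowing from delayed arrest, but the criterion is total extension over six days, which is exactly what it records. Solvent is matched at 0.1% DMSO, and the controls undergo the same transfer. Control roots should extend by centimetres, so a marking error of about a millimetre is small beside a twofold difference. If controls were limited by reaching the bottom of the plate, inhibition would be understated, which could not make a weak treatment qualify and would apply equally in class.

Finally, seedlings on one plate share conditions and are not fully independent. Four plates per treatment in each of three runs nevertheless show both plate-to-plate and run-to-run variation. A treatment that hovers on either side of the threshold would fail the requirement for consistency, which is appropriate for a practical that needs to work on the day.

The trial directly rehearses the intended use, and none of these risks breaks the link between its result and the purchase. The measurement can support the choice, so the experiment should be run as planned and the cheapest qualifying treatment ordered.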